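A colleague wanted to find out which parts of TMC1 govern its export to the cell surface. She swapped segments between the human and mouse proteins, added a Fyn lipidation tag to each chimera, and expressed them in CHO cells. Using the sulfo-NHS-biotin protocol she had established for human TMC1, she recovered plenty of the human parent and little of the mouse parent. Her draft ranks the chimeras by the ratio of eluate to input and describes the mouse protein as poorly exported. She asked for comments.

The ranking cannot yet be read as export, because these parents differ in how well they accept the label. Lipid-tagged mouse TMC1 gets to the plasma membrane but largely escapes biotinylation, so success with the human protein does not validate the protocol for it.

The reagent needs accessible amines. Models put six of the seven extracellular lysines against the membrane, with the last held in a salt bridge in mouse but free in human. This account is untested, but it means a swap could alter the ratio without moving any protein. Dividing by input corrects only for expression.

Inspect a predicted structure of each chimera, discounting buried, membrane-adjacent and salt-bridged lysines. Since one parent already labels badly, however, the whole series needs a readout that does not depend on them.

Fuse mCherry to each C terminus and coexpress EGFP-CAAX to outline the plasma membrane. Carry both parents, with and without Fyn, as targeted and ER-retained references. Antibody staining of permeabilized cells can replace mCherry once validated on those references. Code the dishes, select cells blind, and collect confocal sections with sharp edges under constant acquisition and threshold rules.

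Score each cell by its thresholded Manders coefficient: marker intensity in pixels passing both thresholds, divided by marker intensity in all pixels passing the marker threshold. Let the variability of the references set the sample size, and compare means over independent transfections. Chimeras separated by less than replicate variation share a rank.

Then verify the best by western blotting of isolated plasma membranes, relative to Na/K-ATPase. Include an ER marker and the retained references, since organelle carryover produces background. Where these two approaches agree, they should override a weak biotin signal.

The revised draft should claim only large differences, as finer ordering has not been validated. It should not infer membrane insertion or current from overlap.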